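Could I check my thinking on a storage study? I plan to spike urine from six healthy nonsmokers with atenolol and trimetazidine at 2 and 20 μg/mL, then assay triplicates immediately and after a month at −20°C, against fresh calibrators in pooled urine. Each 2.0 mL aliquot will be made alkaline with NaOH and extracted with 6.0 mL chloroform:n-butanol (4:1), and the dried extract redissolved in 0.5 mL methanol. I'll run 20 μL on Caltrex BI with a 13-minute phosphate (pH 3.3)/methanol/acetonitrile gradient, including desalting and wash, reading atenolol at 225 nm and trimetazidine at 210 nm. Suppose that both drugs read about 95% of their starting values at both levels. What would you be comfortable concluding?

Your samples are individual urines while your calibrators are pooled, so extraction recovery could differ between them. Comparing each donor with their own starting value largely cancels that. Freezing can precipitate salts and shift pH, but with thorough mixing after thawing and enough NaOH, both drugs should extract much as before.

An endogenous peak under either drug would not cancel, because a constant background makes any loss look smaller. That is conceivable at 210 and 225 nm, but your two levels provide a check. A background supplying half the signal at 2 μg/mL would supply only about 9% at 20 μg/mL, so a substantial hidden loss should show at the higher level. Getting 95% at both argues against it.

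The calibrators could also conceal loss if they came from a stock that had deteriorated over the same month. That would require the stock to decay nearly in step with the urine samples for both drugs, which is unlikely, and freshly weighed standards remove the possibility.

I would be comfortable concluding that both drugs are stable in healthy donors' urine for one month at −20°C, including one thaw, at 2 and 20 μg/mL. A 5% difference is well within the usual ±15% allowance and comparable to variation between runs, so it need not represent degradation. Longer storage, repeated thawing and patient samples containing metabolites lie outside what you tested.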